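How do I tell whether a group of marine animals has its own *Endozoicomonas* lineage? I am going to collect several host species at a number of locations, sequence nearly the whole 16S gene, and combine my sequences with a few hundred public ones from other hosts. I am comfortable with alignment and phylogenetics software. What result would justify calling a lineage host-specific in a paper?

You need a clade that appears in likelihood, parsimony and Bayesian trees alike and contains only your host group, across several species and locations. One tree is insufficient, because any two of these disagree on roughly two-thirds of their splits, even with a single 16S copy type. Several host-specific clades do withstand the comparison. Genomes can hold divergent copies, so retain the dominant type first, although that precaution has no proven benefit. Then run all three methods on one alignment and compute the strict consensus. If your clade disappears, write "unresolved."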